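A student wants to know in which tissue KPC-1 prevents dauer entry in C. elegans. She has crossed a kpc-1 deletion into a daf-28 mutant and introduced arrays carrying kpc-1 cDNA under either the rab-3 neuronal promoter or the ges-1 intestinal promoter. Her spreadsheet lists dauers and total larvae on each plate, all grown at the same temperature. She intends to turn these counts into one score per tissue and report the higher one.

Reporting the higher score as the site of action would confuse a place that can supply the enzyme with a place that normally must.

Consider how a count arises. Losing a convertase probably removes both agonists and antagonists, so the single mutant may look normal. Removing a redundant ligand, here DAF-28, exposes the defect. Call the dauer frequency of that background B, and that of the double mutant M. Enzyme loss adds M − B. A transgene that lowers the frequency to T takes away M − T, so

fractional rescue = (M − T)/(M − B).

Nothing in this ratio specifies where cleavage happened. Enzyme and precursor both enter the secretory pathway, and they could meet within one cell or possibly after release. Gut expression can thus equal or surpass neuronal expression in this assay without the gut detectably making the key substrates. Support is limited, however, and findings vary between laboratories without explanation. Other phenotypes respond only to enzyme in particular neurons, so she must test which pattern holds.

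Each remaining unknown implies an experiment.

1. T depends on access to substrate. She should map enzyme and substrates separately with genomic-context reporters, then add a tissue lacking KPC-1 to her panel. Since any tissue might rescue, non-transgenic siblings are the negative control.
2. T depends on dose, so she should measure expression in each line before comparing scores.
3. T could reflect promoter leakage. The cell-bound insulin receptor, driven by the same promoters, should rescue its mutant only from intestine.
4. T could reflect alternative substrates. She should delete the proposed ones and retest rescue, then blot tagged substrate from rescued worms against enzyme-null and uncleavable controls. Both reducing and non-reducing gels are needed, as reduction can conceal a missed cut far from the tag.
5. Above all, T measures sufficiency. To locate the normal requirement, she must remove endogenous kpc-1 tissue by tissue and confirm with single-copy rescue.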